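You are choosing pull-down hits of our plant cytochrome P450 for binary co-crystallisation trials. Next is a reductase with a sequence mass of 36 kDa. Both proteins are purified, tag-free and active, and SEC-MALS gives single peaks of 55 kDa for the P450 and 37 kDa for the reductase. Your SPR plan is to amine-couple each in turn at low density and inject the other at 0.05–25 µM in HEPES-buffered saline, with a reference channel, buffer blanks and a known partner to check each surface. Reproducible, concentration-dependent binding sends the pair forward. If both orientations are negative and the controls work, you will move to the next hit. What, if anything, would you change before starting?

The purpose is to choose pairs for binary co-crystallisation, so the relevant question is whether these two purified proteins bind each other unaided. Explaining why the reductase appeared in the pull-down is a separate matter.

At 36 kDa, this is too small to be the usual diflavin P450 reductase, so I should not assume that partner's dependence on a shared membrane. Its measured 37 kDa fits a monomer, and 55 kDa is reasonable for a monomeric P450. Both are active and give single peaks, leaving little reason to suspect aggregation or misfolding. Neither has a tag that could create false binding.

Amine coupling could obscure an interface, particularly a lysine-rich one. However, coupling usually produces mixed attachments, the reverse orientation leaves each protein unmodified in turn, and the known partners test whether the surfaces remain competent. Low density limits transport and rebinding artefacts, while the reference channel and blanks address bulk signal, matrix binding and drift.

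A top concentration of 25 µM might miss a very weak interaction, but it should reveal binding with a dissociation constant in the tens of micromolar even without saturation. The similar masses favour a readable response. Anything much weaker would be a poor priority for crystallisation while other hits are waiting.

The original association might depend on a bridging protein, a membrane or a bound ligand. A negative result would therefore not exclude an association in the plant. Yet nothing here identifies a missing ligand, and a pair needing a scaffold or bilayer would not suit the intended trials. Searching through those possibilities would delay the screen without a specific lead.

I would change nothing and run the SPR as planned, advancing the pair on reproducible, concentration-dependent binding and moving on after two negatives with working controls. I am confident that this is a sound selection rule, although I cannot predict whether this pair will bind.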